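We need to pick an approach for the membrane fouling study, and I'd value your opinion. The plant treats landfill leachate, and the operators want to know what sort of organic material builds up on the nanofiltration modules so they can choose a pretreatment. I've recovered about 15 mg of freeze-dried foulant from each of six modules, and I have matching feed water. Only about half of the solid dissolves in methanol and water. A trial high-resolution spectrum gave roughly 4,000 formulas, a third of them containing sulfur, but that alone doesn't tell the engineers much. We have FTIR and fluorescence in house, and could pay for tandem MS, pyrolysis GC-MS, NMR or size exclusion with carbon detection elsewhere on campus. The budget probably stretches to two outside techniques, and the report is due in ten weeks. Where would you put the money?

I'd pay for pyrolysis GC-MS and size exclusion with organic carbon detection (LC-OCD). The first tells you what the deposit contains, including the insoluble half, and the second tells the engineers which fraction of the feed to remove.

Pyrolysis needs only about 0.5 mg per run, so you can run all six foulants in duplicate. It distinguishes protein, polysaccharide, lignin-derived, lipid and synthetic polymer contributions, though only semiquantitatively. Include dried feed, clean membrane and the plant's antiscalant, so that you recognise scrapings and dosing chemicals.

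For LC-OCD, submit feeds and aqueous extracts of about 2 mg of each foulant, filtered at 0.45 µm and diluted to roughly 2 to 5 mg/L carbon. Keep methanol out, since it swamps the carbon measurement, and report how much dissolved. Enriched biopolymers would point towards ultrafiltration, coagulation or biofouling control, humics towards ferric coagulation, and small neutrals towards activated carbon or biological treatment.

Before committing, run FTIR on the whole solid and the insoluble residue, and fluorescence on feeds and extracts. Also ash a pooled 5 to 10 mg at 550 °C, using a microbalance. The insoluble half could be carbonate, sulfate, silica or calcium-bound humics. If minerals dominate, swap LC-OCD for elemental analysis by ICP or SEM-EDS, because softening or pH control may be the real remedy.

Solid-state carbon NMR would be better if you needed bulk proportions of carbon types, but it usually takes tens of milligrams, so pooling would cost you the differences between modules. I'd skip tandem MS unless the operators need to trace particular surfactants. It sees only soluble, ionisable material, and sulfonates ionise so well that your sulfur formulas may represent little mass.

Book the instruments now and aim for results by week five. That leaves three weeks for jar tests on fresh feed, ideally with a bench filtration comparison, and two for writing up a pretreatment you have actually tried.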